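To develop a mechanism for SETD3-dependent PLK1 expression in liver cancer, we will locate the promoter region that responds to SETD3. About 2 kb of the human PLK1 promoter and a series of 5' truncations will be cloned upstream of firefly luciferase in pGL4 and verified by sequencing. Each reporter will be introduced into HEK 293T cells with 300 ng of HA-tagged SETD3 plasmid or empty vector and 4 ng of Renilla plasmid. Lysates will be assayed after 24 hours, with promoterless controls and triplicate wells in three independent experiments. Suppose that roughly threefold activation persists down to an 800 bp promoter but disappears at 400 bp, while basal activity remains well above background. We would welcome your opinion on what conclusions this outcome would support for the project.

My first thought is whether the 400 bp construct has simply lost the ability to report anything. Its basal activity remains well above background, though, so the core promoter works and the loss concerns responsiveness to SETD3.

I also wonder whether SETD3 could lower Renilla or stimulate the vector generally. That would need to generate a threefold change in the ratio, and it should affect the 400 bp construct too. The unresponsive truncation is a good internal control against both explanations.

Then there is the host, since 293T cells lack many hepatocyte regulators and express viral proteins that disturb cell-cycle control. For the map to mislead, SETD3 would have to act through a different part of the promoter in liver cancer cells. That is possible, but PLK1 is a general proliferation gene controlled largely by widely expressed factors. I would expect the host to influence the size of the response more than its location, so 293T is a reasonable place to map it.

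I would conclude that SETD3 overexpression activates the PLK1 promoter, and that sequence between the 800 and 400 bp endpoints is required for this response in the reporter, while the region further upstream is dispensable. This supports a transcriptional mechanism, without yet showing that the interval is sufficient, that SETD3 binds there or that methyltransferase activity is involved. I would next make finer deletions within the full-length promoter, repeat the key constructs in liver cancer cells, and test occupancy of the endogenous region by chromatin immunoprecipitation.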